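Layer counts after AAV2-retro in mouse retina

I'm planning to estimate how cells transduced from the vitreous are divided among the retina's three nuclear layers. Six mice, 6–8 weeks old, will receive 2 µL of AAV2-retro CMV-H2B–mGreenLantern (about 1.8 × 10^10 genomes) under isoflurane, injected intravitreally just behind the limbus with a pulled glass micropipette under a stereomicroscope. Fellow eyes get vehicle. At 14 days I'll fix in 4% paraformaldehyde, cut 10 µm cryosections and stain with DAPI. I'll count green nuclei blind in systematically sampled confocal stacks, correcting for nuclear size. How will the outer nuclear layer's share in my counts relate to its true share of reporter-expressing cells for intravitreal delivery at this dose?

We are dividing outer nuclear layer counts by total counts, so an error cancels only if it affects all three layers equally. Nuclear size doesn't, because larger nuclei appear in more sections, but we already correct for that. Rod nuclei are also tightly packed and could be dimmer. If we missed a fifth of the outer layer's positives, a true 50% share would read about 44%. With a bright, chromatin-bound reporter, confocal stacks and DAPI to separate neighbours, we should expect smaller losses than that. The vehicle eyes give us each layer's background.

Next, suppose the pipette goes too deep and puts vector beneath the retina. That would inflate photoreceptor labelling, and vehicle eyes couldn't reveal it. To shift our estimate much, though, it would take a substantial deposit or repeated misplacement. With a fine pipette entering by the limbus under a microscope, that should be uncommon, and we would generally recognise it as a bleb or an intense patch around a track. Widespread outer labelling alone would not imply a bad injection.

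So we should expect the counted share to approximate the outer nuclear layer's true share of reporter-expressing cells at this dose and time, with at most a slight undercount. We can proceed as planned.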